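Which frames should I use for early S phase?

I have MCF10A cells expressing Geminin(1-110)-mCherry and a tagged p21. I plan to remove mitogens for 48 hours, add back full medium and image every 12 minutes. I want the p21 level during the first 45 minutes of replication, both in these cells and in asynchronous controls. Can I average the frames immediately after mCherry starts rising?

For the controls, that is reasonable. For the released cells, your whole window could fall before detectable replication. With this reporter and starvation, median EdU appears about an hour after onset in the first cycle. Onset itself marks APC/C-Cdh1 inactivation.

That hour is a rough figure from limited evidence, so measure it with your own onset rule. Run both conditions together and call onset identically. While cells are entering S, close the movie with a 15-minute pulse of 10 μM EdU. After fixing and staining, find each cell's trace and plot median EdU in bins of time since onset, each holding more than 50 cells. See where each curve clears background by a shared criterion, and whether repeats agree.

If there is a lag, try shifting the released window by your measured value. This estimates when synthesis becomes detectable in the population. It cannot place an individual cell, and the skipped frames are not proven G1, since synthesis might be under way slowly. Unless EdU rises at onset in both conditions, label the unshifted measurement "p21 after APC/C-Cdh1 inactivation."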